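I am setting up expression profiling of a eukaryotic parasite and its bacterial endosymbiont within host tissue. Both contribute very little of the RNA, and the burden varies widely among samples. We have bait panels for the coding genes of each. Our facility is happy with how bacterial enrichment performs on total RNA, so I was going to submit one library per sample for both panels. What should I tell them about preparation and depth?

Ask for two libraries per sample if the RNA allows: total RNA for the endosymbiont, and poly(A)-selected RNA for the parasite, provided its transcripts of interest are tailed. Capture each with its own panel.

Baits alone can deliver about 90% coding reads for a bacterium while leaving the eukaryote swamped by multimapping rRNA. Matching the parasite counts of a selected library could then take roughly two to six times the sequencing, with the largest penalty at low burden.

Have the facility calculate depth as coding counts needed / (fraction mapping to the target × fraction of those that are coding), then add a duplicate allowance. For the last term, use 0.9 for the bacterium and 0.45-0.55 for the parasite, dropping to 0.2-0.3 if you must share a total RNA library. Choose the low end for sparse infections.

Reports from other labs are mixed, so this may not apply to your system. Sequence the lowest-burden sample ahead of the rest, align it to all three genomes while keeping multimappers, and inspect the target, coding and rRNA proportions before committing.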